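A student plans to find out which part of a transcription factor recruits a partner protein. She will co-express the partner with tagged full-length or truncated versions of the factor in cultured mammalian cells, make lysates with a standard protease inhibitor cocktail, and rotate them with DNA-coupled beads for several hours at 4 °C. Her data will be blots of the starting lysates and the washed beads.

Question 1. Why might a well-expressed truncation recover little partner even though it can bind?

It may be destroyed during the incubation, after the input has been sampled. This appears to happen to N-terminally truncated Oct4 in Expi293F lysate, where cold and cocktail do not seem to be enough.

Question 2. What should she change before adding beads?

She should include 20 µg/mL MG-132 with the cocktail in each lysate and control, and in the dilution and binding buffers. A 10 mg/mL DMSO stock diluted 500-fold provides this. It appears to preserve the Oct4 truncation, and although her factor is untested, the precaution is cheap. No later arithmetic can recover the binding of a protein that has gone.

Question 3. How should she decide whether the deleted region matters?

She should divide bound partner by input partner, because co-expression can leave inputs unequal, and subtract the ratio from a partner-only control. If a truncation gives a clearly lower value at similar bait recovery and below saturation, she should conclude that the region contributes to recruitment.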